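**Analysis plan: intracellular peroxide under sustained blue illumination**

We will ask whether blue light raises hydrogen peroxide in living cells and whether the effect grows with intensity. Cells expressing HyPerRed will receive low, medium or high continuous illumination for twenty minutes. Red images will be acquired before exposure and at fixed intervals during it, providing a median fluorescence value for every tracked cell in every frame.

**Primary correction.** We will divide every normalized sensor value by the mean normalized value of peroxide-insensitive C199S cells at the same intensity and time. These reference cells will be imaged at all three intensities with identical settings and timing. For both probes, normalization will be f(t) = F(t)/F(before). The outcome will be R(t) = f_sensor(t)/mean[f_C199S(t)].

**Rationale.** The stimulus itself bleaches HyPerRed, and this growing loss can exceed the gain from oxidation, which is capped at around twofold. We therefore anticipate uncorrected curves that stay near 1.0 for a couple of minutes before falling. The high-intensity curve should fall fastest even if those cells contain the most peroxide. We will not estimate bleaching from the active sensor, since the fit would include the response we seek.

**Presentation.** For each intensity, we will display mean R with its uncertainty alongside the uncorrected sensor and reference curves. A smaller decline in the sensor, giving R above 1, will indicate increased peroxide. We predict larger R at higher intensity.

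**Inference.** At the final time point, we will compare per-cell f values between probes within each intensity, before any bleaching correction. A Mann–Whitney test will be used if bright cells skew the data.

**Validation.** Both probes will be challenged with external peroxide under minimal illumination, and only the active one should respond. Where a candidate peroxide source can be deleted, we will check that its loss reduces the corrected light response but spares the response to external peroxide.

**Limitations.** Support for the anticipated shape is narrow and comes from yeast, so we will measure plateau duration and bleaching rate ourselves. Raw signals may rise under dim light. We will assume no initial photoactivation jump unless our controls show one. Results will be reported as relative changes, conditional on both probes bleaching alike.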